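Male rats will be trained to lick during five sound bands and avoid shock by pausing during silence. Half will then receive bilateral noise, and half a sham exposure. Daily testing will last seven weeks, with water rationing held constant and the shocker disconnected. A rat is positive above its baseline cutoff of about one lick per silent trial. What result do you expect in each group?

Model answer. Changing thirst is an obvious concern, but rationing stays constant throughout. The more serious matter is that a learned behaviour must hold steady for weeks after its support is taken away. Animals gradually resume an action that no longer costs them anything.

Pausing during silence is that behaviour, so expect both groups to cross the cutoff. Shams can do so at their first shock-free test, and daily practice should weaken their restraint further. Tinnitus would be diagnosed in rats that never heard the noise.

The shocker should stay connected, with schedule and current unchanged for everyone. Use each rat's lowest effective one-second shock, typically 0.25–0.75 mA, on no more than half of silent licks, capped at two per preceding band and ten per session. This limited punishment leaves tinnitus-like licking detectable. Expect shams then to remain below the cutoff, and roughly half the exposed rats to exceed it consistently in weeks five to seven.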